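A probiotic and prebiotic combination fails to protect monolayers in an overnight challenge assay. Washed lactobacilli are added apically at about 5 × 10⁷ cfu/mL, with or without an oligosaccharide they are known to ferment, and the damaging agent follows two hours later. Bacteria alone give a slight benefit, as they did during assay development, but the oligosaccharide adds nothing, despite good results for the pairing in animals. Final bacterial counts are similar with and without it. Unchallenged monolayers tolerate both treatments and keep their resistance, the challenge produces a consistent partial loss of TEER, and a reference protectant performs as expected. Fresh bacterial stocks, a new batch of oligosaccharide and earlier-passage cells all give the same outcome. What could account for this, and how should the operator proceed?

Most likely the inoculum is too high. From 5 × 10⁷ cfu/mL, lactobacilli reach full density overnight with or without the oligosaccharide, leaving it no growth advantage to give. A heavy inoculum can also weaken challenged monolayers while unchallenged ones look healthy.

The operator should test tenfold steps from 10³ to 10⁸ cfu/mL under challenge, with and without oligosaccharide, including oligosaccharide-only, challenge-only and unchallenged wells. Around 10⁵ is a reasonable first guess, but the optimum may differ with strain and challenge. Choose the dose where the pair most exceeds the sum of its separate effects, which may be far below the best dose for bacteria alone, and confirm it independently. Record final counts and pH, but do not reject a dose for acidity alone, since protective cultures can reach about pH 5. If acid injury is evident, try 10 to 25 mM HEPES alongside wells without it, as buffering might also reduce protection.

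The second possibility is glucose. Standard DMEM and DMEM/F12 contain about 17 to 25 mM, and glucose represses the use of other sugars in many lactobacilli. An inoculum grown in ordinary MRS arrives already repressed. To check, incubate a low inoculum overnight in assay medium with glucose, oligosaccharide, both or neither, and compare counts, pH and lactate. If the oligosaccharide helps only when glucose is absent, glucose is masking it. If it helps in neither case, the medium may not support its fermentation, or the inoculum needs adapting.

To relieve repression, pregrow the strain in MRS made without glucose and with 1% oligosaccharide, then apply it in glucose-free, antibiotic-free apical medium with 0.5 to 1% oligosaccharide. Normal basolateral medium will feed the monolayer. Some glucose will cross, so it is worth measuring apically.

The third is timing, so compare two and six hours of pretreatment. Alternatively, apply filtered supernatant from a 24-hour fermentation at 10 to 20%, against equally treated uninoculated medium and a glucose-grown culture. Test it with and without neutralisation, which can weaken its activity.

If fermentation is confirmed and protection does not improve at any dose, the benefit in animals probably depends on something the model lacks, such as better colonisation, immune cells, or other bacteria converting lactate to butyrate. The next step would then be supernatant from a faecal fermentation or a coculture with a butyrate producer, with 1 to 2 mM butyrate as a comparator.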